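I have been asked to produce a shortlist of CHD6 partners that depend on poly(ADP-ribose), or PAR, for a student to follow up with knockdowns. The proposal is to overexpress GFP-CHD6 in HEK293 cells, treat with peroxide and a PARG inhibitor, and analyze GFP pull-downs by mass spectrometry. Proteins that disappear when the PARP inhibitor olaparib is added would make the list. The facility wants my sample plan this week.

Before submitting anything, I must compare total PAR in the GFP-CHD6 inputs with that in GFP-only cells. Overexpressed CHD6 strongly lowers peroxide-induced PAR in HEK293 cells, even when its degradation by PARG is blocked. The olaparib comparison could thus be between little PAR and almost none, and real PAR-dependent partners could be absent from both samples.

I will give each culture 5 µM PARG inhibitor for 1 hour, with or without 1 mM peroxide in medium, then blot whole lysates for PAR, GFP and a loading control. The GFP-only cells must show induction. If transfection is poor, I will stain and score green cells instead. I expect much less PAR with CHD6, so I will prepare to supply it as follows.

1. I will make extracts in NETN with protease inhibitors and 5 µM PARG inhibitor.
2. Keeping everything at 4 °C, I will coat streptavidin-agarose with 50 µL of 10 µM biotin-PAR in PBS for 30 minutes.
3. I will quench for 15 minutes with 500 µL of 80 µM biotin in 1 mM Tris, pH 8.8, and rinse twice in NETN.
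4. Each 2 mg of extract will rotate with 5 µL of packed beads for 2 hours.
5. After up to five NETN washes, I will blot for GFP, comparing biotin-only beads, GFP alone and the known binder CHD4.

This recovers CHD6 on supplied PAR. Other proteins on those beads may bind the polymer independently, so I cannot call them CHD6 partners. For the shortlist itself, pulling down endogenous CHD6 from untransfected cells is worth a pilot, with and without olaparib and with input PAR checked again.

I will run the input comparison, bead capture and endogenous pilot first, and book mass spectrometry only for material with clearly induced PAR.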